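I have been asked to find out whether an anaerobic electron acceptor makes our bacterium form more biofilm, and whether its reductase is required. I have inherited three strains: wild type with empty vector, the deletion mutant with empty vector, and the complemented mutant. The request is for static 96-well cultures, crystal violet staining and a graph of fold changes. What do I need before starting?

First, where would the extra cells attach? Probably on the oxygen-poor bottom. Dissolving everything adds that film to the ring at the air–liquid interface, which an empty vector can thicken. If the bottom holds fraction f of the untreated stain and it alone changes k-fold, my total changes by 1 + f(k − 1). With f at 0.1, a tripling reads as 1.2-fold. I could easily miss that.

So I need plasmid-free wild type and mutant too, with all five strains grown with and without acceptor. I don't know whether our vector affects the ring, and that pair will tell me.

Above all, I must photograph the dried wells from the side and below, and score both regions before adding solvent. If rings are heavy or uneven between strains, I'll dissolve the bottom alone in 50 µL of 30% acetic acid, remove it, then dissolve the walls in 250 µL. Each amount is blank-corrected A590 × dilution × extraction volume. That separation is untested, so I'll check that the amounts sum to those of parallel whole wells. The bottom will be my primary measure.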